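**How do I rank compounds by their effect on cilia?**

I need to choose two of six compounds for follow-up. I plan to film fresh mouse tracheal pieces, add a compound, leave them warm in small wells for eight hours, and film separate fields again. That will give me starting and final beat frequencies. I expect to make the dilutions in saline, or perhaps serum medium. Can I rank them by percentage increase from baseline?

**Best answer**

That ranking could mislead you in either liquid. In warm saline, beating stops within six hours, so everything would look harmful. In complete medium, untreated frequency rises roughly a third over six to twelve hours, so an inactive compound could look like a stimulant.

For a cheap bath without serum's undefined ingredients, use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Dissect in it and keep it static at 37.5 °C. It sustains frequency comparably to complete medium for twelve hours, including the rise.

Give every mouse a vehicle-only piece, filmed on the same schedule, and calculate:

Effect = (treated final / treated initial) / (control final / control initial).

A value of one means no effect. Rank by the average across mice.

The evidence for this bath is preliminary and does not cover drug responses or repeated imaging. Before screening, split several tracheas between it and L-15 with 10% fetal bovine serum. Compare frequency, beating cells, bead flow and a reference drug's response across a full session. Use medium if the recipe does consistently worse. If both stay healthy and match, screen in the recipe and advance your top two.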